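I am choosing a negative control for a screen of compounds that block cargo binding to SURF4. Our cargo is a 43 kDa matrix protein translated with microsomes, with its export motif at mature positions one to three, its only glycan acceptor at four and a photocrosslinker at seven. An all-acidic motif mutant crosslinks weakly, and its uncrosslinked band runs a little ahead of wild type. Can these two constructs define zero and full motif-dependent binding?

Crosslink yield can depend on a neighboring glycan as well as the motif, and your mutant may have lost both. Acidic residues just after the cleavage site can leave a nearby intact sequon unused despite normal cleavage, whereas receptor-binding wild type can be glycosylated. Reports are mixed and some acidic mutants keep the glycan, so check yours.

Put an Asn4-to-glutamine change into wild type, the mutant and a cleavage-blocked construct. Run all five, with and without proteinase K, until the 26 kDa marker exits, and read the protected bands. A mutant 2–3 kDa below wild type, level with both cleavable standards, is cleaved and glycan-free. One above its glutamine counterpart is glycosylated. If those standards separate, use the uncleaved one to tell failed cleavage from charge effects. Confirm with Endo H, which shifts only glycosylated bands.

If the glycan is lost, verify that the glutamine-only cargo binds and is secreted. Then screen with that cargo, using its untreated signal as full binding and the double mutant as zero. Removing a nearby glycan can itself strengthen crosslinking, so unmatched controls could distort your scale.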